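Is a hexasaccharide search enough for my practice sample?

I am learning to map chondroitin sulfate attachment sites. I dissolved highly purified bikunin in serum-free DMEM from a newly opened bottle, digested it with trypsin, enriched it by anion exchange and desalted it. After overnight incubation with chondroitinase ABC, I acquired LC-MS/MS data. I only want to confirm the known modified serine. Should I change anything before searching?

Go ahead with the usual hexasaccharide search, using 993.2809 Da on serine and allowing sulfates and sialic acid. Longer remnants become a concern with medium conditioned by cells, because released nucleic acids co-purify on anion exchange and inhibit chondroitinase. Your medium came straight from the bottle and received only purified protein, so it has no meaningful source of nucleic acid. A nuclease step would add nothing, and hexasaccharides should predominate. Confirm the assignment from the precursor mass, glycan fragments and peptide backbone ions as you normally would.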